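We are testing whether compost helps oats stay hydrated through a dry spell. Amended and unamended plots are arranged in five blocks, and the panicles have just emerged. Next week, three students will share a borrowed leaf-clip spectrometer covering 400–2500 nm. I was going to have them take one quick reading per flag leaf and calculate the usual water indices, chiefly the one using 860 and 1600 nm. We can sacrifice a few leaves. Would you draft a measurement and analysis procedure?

The most important change is to control which face of the leaf is read. On wheat flag leaves, the lower face sends back more near-infrared light and less around 1600 nm, so your main index rates it wetter. The strong water bands near 1400 and 1900 nm point to the upper face instead. Because water absorbs only moderately at 1600 nm, structure or dry matter probably drives that gap. Students holding the clip differently could create or conceal a compost effect. This picture rests on limited durum evidence with inferred mechanisms, so establish the directions in your oats.

1. Mark the upper face near each leaf's base. Scan both faces at mid-blade in every plot, recording leaf, face and operator. Have each student cover both treatments.

2. For each treatment, graph mean lower-minus-upper reflectance across the spectrum. Use it to predict each index's bias. A positive gap at 860 nm and a negative one at 1600 nm both increase (R860 − R1600)/(R860 + R1600), where R is reflectance. Normalizing does not cancel them.

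3. Model every index with face, compost and their interaction as fixed effects, and block, plot and leaf as random effects. Estimate the face gap in each treatment. Avoid subtracting one offset, because the gap can depend on water supply.

4. Fit the PROSPECT leaf model to each spectrum, extract equivalent water thickness and analyze it likewise. It is the best candidate for agreement between faces.

5. Prefer a measure whose face gap is negligible beside the compost effect you care about. If the 1600 nm index is biased, use one face throughout. The upper face is the better starting choice for later comparison with canopy readings, while the lower may suit yield prediction.

6. Harvest a subset straight after scanning. Record fresh mass and area, dry to constant mass, and compare your chosen measure with (fresh mass − dry mass)/area. Each leaf has only one such value, so consistent disagreement between its faces is measurement bias.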